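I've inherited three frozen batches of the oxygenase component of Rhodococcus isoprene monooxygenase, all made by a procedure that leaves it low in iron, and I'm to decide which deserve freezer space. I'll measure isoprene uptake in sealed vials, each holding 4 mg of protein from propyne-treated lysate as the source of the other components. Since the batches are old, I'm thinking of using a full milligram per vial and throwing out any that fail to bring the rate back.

A milligram per vial works out to 0.25 mg per mg of lysate protein, and that is too much for a fair test. With this kind of preparation, that loading leaves the rate below its original level, while about 0.1 mg per mg restores it. I could throw away usable enzyme by being generous. If the drop comes from spare oxygenase occupying the limited coupling protein, my extra protein would simply be leaving fewer complete complexes.

So 0.4 mg per vial is my working dose. The best amount for these batches could lie to either side, and I'll bracket it.

1. I'll dispense one pool of treated lysate, at 4 mg of protein per vial, so that every batch gets the same partner supply.
2. For each batch, duplicate vials will receive 0, 0.1, 0.4 or 1 mg of oxygenase, giving 0, 0.025, 0.1 and 0.25 mg per mg. Storage buffer will even out the volumes.
3. Mock-treated lysate will show me what full recovery looks like.
4. I'll take initial uptake rates and subtract the rate without added oxygenase.
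5. I'll quote specific activity only where net uptake scales with dose. If 0.4 mg doesn't give about four times the net rate of 0.1 mg, I'll need more points at the low end.

For a batch that does nothing at any dose, my next move is oxygenase, ferredoxin and coupling protein together at 5 µM each. That mixture about doubles the rate in untreated lysate, though I can't count on it rescuing a propyne-treated one. I'd run the two partners alone beside it, in case they boost some residual native enzyme.

I'll set up the series for all three batches and keep any that shows repeatable uptake above its control, however it performs at a full milligram.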